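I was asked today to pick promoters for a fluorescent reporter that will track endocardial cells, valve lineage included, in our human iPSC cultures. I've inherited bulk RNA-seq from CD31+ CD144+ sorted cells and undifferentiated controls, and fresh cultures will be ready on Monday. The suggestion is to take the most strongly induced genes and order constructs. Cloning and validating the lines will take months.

What was actually in those samples? That gate admits vascular endothelium too, so my top hit could give us a vessel reporter. I need to split Monday's live CD144+ cells into LEPR+ CLDN5− endocardium and CLDN5+ vascular cells, then rank genes by that contrast. Sorting on NPR3 is tempting, but it would keep chamber cells and lose the valve lineage. I'll need antibodies to extracellular epitopes, plus living vascular cells to prove the CLDN5 stain works. The sort has barely been tested across lines, so I'll check TMEM108 enrichment by qPCR before sequencing.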